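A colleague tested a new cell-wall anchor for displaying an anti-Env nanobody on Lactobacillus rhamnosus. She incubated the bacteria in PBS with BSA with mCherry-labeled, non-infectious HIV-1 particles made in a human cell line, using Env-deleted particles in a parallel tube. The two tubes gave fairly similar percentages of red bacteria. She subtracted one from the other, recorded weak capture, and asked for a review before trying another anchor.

Repeat the binding with 50 mM methyl-α-D-mannopyranoside before changing the anchor. The subtraction assumes that both particle types adhere equally apart from the nanobody, yet Env-deleted particles can adhere more strongly. They still carry glycoproteins from the producer cells, which probably attach to bacterial lectins. Albumin does not occupy those sites, whereas the sugar can compete for them. Expect Env-deleted binding to shrink to roughly a fifth, with little loss of nanobody capture.

1. Dissolve the sugar at 9.7 mg/mL in PBS with 2% BSA, and use this for controls as well as samples. Leave it out only if the binder recognizes mannose or the aim includes natural adhesion.
2. Equalize the particle stocks by p24 content.
3. Pair each stock with both display and empty-vector bacteria, at 3 × 10⁷ washed cells per tube. On the first run, prepare all four pairings with and without sugar.
4. Try 2.5–20 µL of concentrated particles in a fixed final volume. Keep the dose that best separates capture from both backgrounds.
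5. Allow 4–5 hours at 4°C, which is workable but not optimized.
6. Wash, fix in 4% formaldehyde, and measure the percentage of red bacteria. Two 1 mL washes in cold binding buffer are sensible, though untested.
7. Check that sugar leaves Env-deleted binding low and alike on both strains, with capture nearly unchanged. Titrate the sugar if background remains.
8. Report all four percentages. Estimate capture as display minus empty-vector signal with Env-bearing particles. That control remains essential and may even rise in sugar.
9. Stain the display tag separately, since perhaps only a third of the cells display a plasmid-encoded binder.

The lectin explanation is inferred, and other strains may need another competitor. Her paired tubes will show whether this sugar suits her cells.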